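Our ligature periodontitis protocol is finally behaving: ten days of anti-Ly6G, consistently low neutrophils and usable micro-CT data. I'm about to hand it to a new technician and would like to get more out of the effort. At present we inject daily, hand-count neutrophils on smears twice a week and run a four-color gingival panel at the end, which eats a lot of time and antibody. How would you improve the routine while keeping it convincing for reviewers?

I'd keep the dosing that works and save on monitoring and staining, since changing the regimen and operator together makes any failure hard to trace.

1. Replace the smears with a small blood flow panel at ligation and harvest, adding a midpoint check for the technician's first cohort. Use 20 microliters with counting beads, CD45, CD11b, Ly6C and CD115, and compare against smears once. Surface Ly6G is unreliable because the injected antibody masks it.

2. Keep the gingival panel, because reviewers will want evidence of local depletion, and check that its gate also avoids surface Ly6G. Titrate the antibodies and stain in 50 microliters, which often halves consumption.

3. Get more from each mouse. After micro-CT, decalcify the fixed maxillae in EDTA for TRAP and myeloperoxidase staining, and bank serum. Reserve an undissected side or a few animals for histology with intact gingiva.

4. Compare absolute monocyte counts in both panels with ligated isotype controls. Anti-Ly6G, particularly murinized 1A8, can raise them, which might itself affect bone loss. Stable counts need no follow-up. If they rise, confirm your result with another regimen, such as rat 1A8 if you use murinized, rechecking both populations.

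5. Write a short protocol with ligature photographs, fixed CT landmarks, blinded analysis and exclusion rules for lost ligatures or failed depletion. Run the first cohort together.

Once the technician reproduces your results, compare daily dosing against 200 micrograms every other day in three or four mice each, sampling just before the next dose is due. Switch only if gingival neutrophils stay equally low at day ten. This saves handling, though antibody savings depend on your current dose.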